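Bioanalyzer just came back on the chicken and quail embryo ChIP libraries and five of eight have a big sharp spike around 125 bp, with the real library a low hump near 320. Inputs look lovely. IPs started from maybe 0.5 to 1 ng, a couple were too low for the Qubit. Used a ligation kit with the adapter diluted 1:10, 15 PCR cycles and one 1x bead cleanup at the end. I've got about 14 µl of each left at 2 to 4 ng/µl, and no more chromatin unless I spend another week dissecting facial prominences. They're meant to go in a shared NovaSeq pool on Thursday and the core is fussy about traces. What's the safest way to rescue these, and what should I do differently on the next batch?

That spike is almost certainly adapter dimer, and another bead cleanup should rescue them. It needs to go because dimers cluster preferentially on NovaSeq flow cells.

Try your least precious affected library first. Bring it to 50 µl with 10 mM Tris, add 45 µl of well-mixed, room-temperature beads (0.9x), wash twice with fresh 80% ethanol and elute in 15 µl without overdrying. Keep the supernatant until you've seen the trace. Expect the concentration to drop considerably, since some of it was dimer. If a spike remains, repeat at 0.8x to 0.9x. I'd avoid gel extraction with so little DNA.

Ask the core today for their dimer limit and minimum amount. At 320 bp, 1 ng/µl is about 4.7 nM, so you may well have enough. If a library falls short, run 3 to 4 PCR cycles with P5/P7 primers only after removing the dimer, then clean again. Quantify by qPCR, and hold any stubborn library for a later pool.

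Next time, dilute the adapter 1:25 to 1:50, since excess adapter over scarce DNA is the likely cause. Add it separately from the ligation mix, and do a 0.9x cleanup both before and after PCR. Setting cycle number with a small qPCR aliquot also helps. When these reads arrive, check duplication in the weakest IPs, as cleanup can't restore complexity.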